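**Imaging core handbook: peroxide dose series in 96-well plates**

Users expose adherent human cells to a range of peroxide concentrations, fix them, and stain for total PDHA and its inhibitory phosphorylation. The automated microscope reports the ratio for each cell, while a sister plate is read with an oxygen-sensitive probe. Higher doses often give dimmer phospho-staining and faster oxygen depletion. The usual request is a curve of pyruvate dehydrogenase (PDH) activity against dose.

A curve drawn straight from these signals would probably slope the wrong way. PDH tends to slow under peroxide because reversible oxidation at three cysteines of its DLAT subunit dominates over dephosphorylation. The antibody cannot see this, and the oxygen probe also responds to glutamine-driven respiration.

1. **Grow companion dishes for every dose.** Match density, medium volume per cell and timing, because the cells may consume nearly all the peroxide in 30 minutes. Include low doses, where activity can drop with no change in staining.

2. **Build the curve from an enzyme assay.** This step matters most. Prepare mitochondria with phosphatase inhibitors and plot PDH rate per milligram of protein. Screen buffers for reducing agents, which can reactivate the enzyme.

3. **Capture the state of DLAT.** Lyse a separate portion in N-ethylmaleimide to cap free thiols, reopen oxidized ones with DTT, and attach PEG-maleimide. Clear leftover reagent between stages so that it cannot interfere. Blot with a no-DTT control and report up to three DTT-dependent shifted bands relative to the same lane's unshifted band.

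4. **Challenge the explanation.** Inhibition that remains with the kinase inhibitor dichloroacetate is unlikely to reflect phosphorylation. Recovery with Trolox suggests oxidation, but Trolox can reduce phosphorylation too. For firmer evidence, substitute triple cysteine-to-serine DLAT, since single substitutions protect incompletely. Reference each line to itself untreated, as the triple mutant starts higher.

5. **Verify carbon flow.** After five to ten minutes of carbon-13 glucose, divide labeled citrate by labeled pyruvate. This shows whether living cells agree with the extract.

6. **Add glutaminase inhibitor to half the oxygen wells.** This reveals any decline that glutamine was concealing.

Experience elsewhere is mixed, and many doses and exposure times remain untested. Validate each new cell line and schedule with step 2, and label the imaging axis only as PDHA phosphorylation.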